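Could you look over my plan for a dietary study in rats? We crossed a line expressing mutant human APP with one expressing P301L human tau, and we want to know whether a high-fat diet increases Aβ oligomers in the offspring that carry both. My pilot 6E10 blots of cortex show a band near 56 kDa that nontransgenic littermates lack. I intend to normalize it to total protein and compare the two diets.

First run cortex from tau-only littermates beside your samples, matching age, diet and extraction. Your nontransgenic rats lack both transgenes, so they cannot show which produces the band. Brain containing mutant human tau without human APP can give a 6E10 band near 55 kDa, possibly through cross-reaction with tau. That evidence comes from one mouse line, so your rats need their own test. Confirm on a human tau blot that the control has at least as much tau as your samples. If it shows the band, exclude yours from oligomer measurements until identified.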